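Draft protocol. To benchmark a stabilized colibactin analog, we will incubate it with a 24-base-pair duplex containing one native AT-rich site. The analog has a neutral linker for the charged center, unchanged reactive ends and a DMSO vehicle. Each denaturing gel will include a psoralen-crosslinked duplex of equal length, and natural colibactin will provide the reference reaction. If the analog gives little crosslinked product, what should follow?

Comments. One might fear that the gel cannot reveal crosslinks, but the psoralen lane tests that.

The weakness is judging an altered binder solely on the original's best substrate. A recognition group may contribute a gain at that sequence and a cost at competing ones. Cancelling both can overturn their order.

Here the lost cation probably supported binding in the AT-rich groove and clashed with guanine amino groups. The benchmark could label the analog unreactive while overlooking its best sites.

A neutral analog can favour GC-centered DNA and barely crosslink the native site. Only one example supports this, and the explanation is unproven, so investigate as follows.

1. Build matched single-site duplexes with single and double GC substitutions at central, reacting and flanking positions.
2. Run both agents at a common pH where possible, choosing each one's subsaturating exposure on its own best substrate.
3. Divide crosslinked signal by total crosslinked and uncrosslinked signal, and rank duplexes separately for each agent.
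4. Map adducts by heat depurination and piperidine cleavage, since attachment to one strand gives no crosslink band.
5. Approve the analog as a sequence surrogate only if rankings and reacting bases match.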